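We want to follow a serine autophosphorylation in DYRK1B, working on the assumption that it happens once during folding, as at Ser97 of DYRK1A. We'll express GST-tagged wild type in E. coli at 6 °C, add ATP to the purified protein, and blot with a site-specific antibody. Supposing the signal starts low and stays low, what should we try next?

Your low starting signal depends on slowing everything the new protein does. Such a broad brake can also stop an earlier event on which your reaction depends, so releasing it achieves nothing.

This probably explains why cold-expressed wild-type DYRK1A never gains p-Ser97 with ATP: it appears to need activation-loop tyrosine phosphorylation first. DYRK1B may share the problem, in which case you could wrongly dismiss a real site.

For DYRK1A, the answer is to express Y319E or Y319D at about 6 °C, whereas the corresponding Tyr321 mutants aggregate. That preference is untested in your kinase. Try both aspartate and glutamate at each of its two activation-loop tyrosines, one substitution per construct, and compare a few expression temperatures. Blot each with and without ATP, and keep whichever is soluble, starts low and gains signal.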